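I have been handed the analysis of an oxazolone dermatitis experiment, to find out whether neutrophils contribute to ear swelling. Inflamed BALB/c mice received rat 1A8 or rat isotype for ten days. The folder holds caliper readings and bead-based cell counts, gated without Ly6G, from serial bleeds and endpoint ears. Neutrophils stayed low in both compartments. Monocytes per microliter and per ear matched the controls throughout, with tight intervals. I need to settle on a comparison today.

Could anything besides neutrophil loss complicate this? I would worry if depletion had driven monocytes up, as the murinized antibody can, because they might take over the inflammatory work or alter swelling themselves. I would then need another regimen. Here, though, their absolute numbers held steady in blood and skin, and the estimates are precise enough to trust. Neutrophils also fell in the ear itself, so there is nothing to repeat. I will compare swelling between the two groups, treating each mouse as one observation, and report the difference with its confidence interval.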